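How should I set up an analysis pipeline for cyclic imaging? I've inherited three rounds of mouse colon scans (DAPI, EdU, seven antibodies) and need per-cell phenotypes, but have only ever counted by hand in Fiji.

I'd build it around QuPath, which is free, handles whole slides and needs little scripting. Get one representative slide working before batching the rest.

First, establish which marker is in each channel and round, and check that DAPI was imaged every time. Note whether EdU's channel was reused after the click. AZDye 488 EdU can survive borohydride bleaching, making labeled nuclei falsely positive for later markers in that channel. Other dyes and methods may differ, but trust those double positives only if post-bleach images show EdU was gone. Otherwise, restain the marker in another channel on an adjacent section.

Align the rounds on DAPI using Warpy, which links Fiji and QuPath, and combine them into one multichannel image. ASHLAR is better if you have unstitched tiles. Check that individual nuclei overlap, and exclude folds, luminal debris and tissue lost between rounds.

Next, segment nuclei on first-round DAPI with the StarDist extension, expanding by about 2 µm to sample cytoplasm. If you have a membrane marker such as E-cadherin, Cellpose or InstanSeg usually handles crowded crypts better.

Measure EdU and transcription factors in the nucleus, and other markers in the cytoplasm or whole cell. Set a threshold for each, then combine the classifiers into phenotypes. Train an object classifier where thresholds struggle. Inspect unexpected double positives, which often reflect neighboring cells or carryover in the same channel from the previous round.

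Finally, compare several fields with your Fiji hand counts, save the workflow as a script and export the cell table. Annotate epithelium and lamina propria separately, and summarize by mouse, since animals are your replicates.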